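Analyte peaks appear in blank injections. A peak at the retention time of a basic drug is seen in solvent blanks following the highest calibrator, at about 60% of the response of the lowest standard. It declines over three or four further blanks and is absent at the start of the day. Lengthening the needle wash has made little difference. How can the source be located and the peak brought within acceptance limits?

This is carryover, most likely from the injection valve or column, since longer needle washing has not helped. The usual limit is 20% of the lowest standard's response, and 5% for the internal standard.

To locate it, inject the highest calibrator with the gradient programmed to run twice, without switching the valve. A peak in the second cycle implicates the column or tubing. A peak only after the next blank injection implicates the autosampler.

1. Change the wash chemistry, because extra time cannot rescue a poor solvent. Try equal parts water, acetonitrile, methanol and isopropanol with 0.5 to 1% formic acid, and check that it reaches the needle interior and seat.
2. If autosampler carryover persists, replace the rotor seal, then the needle seat, and remake the fittings. Switching the valve during the high organic step also helps.
3. For column carryover, replace the guard and add two or three rapid cycles between low and high organic. Adding 5 to 10 mM ammonium formate or using a charged surface hybrid column reduces silanol binding.

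Retest after each change with the highest calibrator and three blanks in separate vials. If necessary, lower the top calibrator fourfold, which should give about 15%, and validate dilution of higher samples. Otherwise, specify blanks after high samples and reinject affected low ones.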